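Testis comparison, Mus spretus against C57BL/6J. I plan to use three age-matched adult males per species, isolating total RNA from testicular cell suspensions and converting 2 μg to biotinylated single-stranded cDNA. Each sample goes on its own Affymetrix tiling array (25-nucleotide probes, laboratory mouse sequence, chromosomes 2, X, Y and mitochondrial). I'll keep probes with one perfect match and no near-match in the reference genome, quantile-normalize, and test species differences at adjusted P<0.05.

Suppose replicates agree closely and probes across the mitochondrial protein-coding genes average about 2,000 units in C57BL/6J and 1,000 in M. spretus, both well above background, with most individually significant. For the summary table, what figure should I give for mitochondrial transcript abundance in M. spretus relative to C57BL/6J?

The arithmetic gives 0.5, but consider how that could be wrong despite tight replicates. Your probe filter checks only the laboratory mouse genome, so it cannot tell you whether M. spretus cDNA matches the probes. Any mismatch would weaken hybridization in all three animals alike, producing a reproducible, significant difference.

That is very likely here. The species differ by roughly 1–2% in nuclear sequence, but mitochondrial protein-coding genes evolve much faster and differ by something like 7–10%. At 8%, a 25-nucleotide probe carries two mismatches on average, and only about one probe in eight matches perfectly. A single central mismatch can halve the signal or worse, so this could easily account for your entire difference while leaving intensities well above background. Averaging probes does not remove a bias that runs in one direction, and quantile normalization, dominated by the better-matched nuclear probes, will not correct it.

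I would give no abundance figure from these data. Enter "not determined", with a footnote that the hybridization signal ratio was about 0.5 and is confounded by sequence divergence. The true abundance could well be equal, or even higher in M. spretus.

To obtain a figure, align the probes to the mitochondrial sequence of your M. spretus strain and recalculate using only those identical in both species. If too few remain, use RT-qPCR on DNase-treated RNA, with primers matching both species, verified efficiencies and no-RT controls. If the twofold gap persists in those measurements, you can report it.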